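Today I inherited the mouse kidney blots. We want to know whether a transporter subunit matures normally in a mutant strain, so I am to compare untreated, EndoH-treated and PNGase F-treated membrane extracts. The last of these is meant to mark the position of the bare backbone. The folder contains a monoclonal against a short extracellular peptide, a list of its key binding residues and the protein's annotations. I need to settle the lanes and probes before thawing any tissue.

PNGase F alters the protein as it strips it, leaving an acidic aspartate in place of every asparagine that carried a glycan. My reference lane could therefore be the very one this antibody cannot see.

The list of key residues is not enough to reassure me. I need to look between and beside them for occupied sites, since a nearby charge might spoil binding even for an antibody indifferent to sugar. If one sits among them, I will pencil in the backbone as a dotted box and warn everyone that the lane may be empty.

The maturation comparison could still work. EndoH trims immature glycans without changing the asparagine, so I may see that pool shift down while the complex forms mostly stay put.

There is no tag, and a total-protein stain of crude membranes will only show overall recovery. I will therefore also probe a duplicate for the cytoplasmic tail. A backbone band there would show that the subunit survived digestion.

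Support for this concern is limited, and our clone may be fine. I will try wild-type extract first.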